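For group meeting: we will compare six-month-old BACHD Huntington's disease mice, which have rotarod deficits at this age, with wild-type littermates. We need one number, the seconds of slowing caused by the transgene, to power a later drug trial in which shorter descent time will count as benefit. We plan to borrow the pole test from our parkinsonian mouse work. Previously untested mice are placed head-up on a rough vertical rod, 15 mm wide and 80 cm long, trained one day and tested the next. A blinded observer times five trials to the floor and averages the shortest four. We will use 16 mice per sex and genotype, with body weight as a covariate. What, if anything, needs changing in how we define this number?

Blinding, littermates and previously untested animals address observer bias, background and testing history. Thirty-two mice per genotype should also give a usable variance estimate. The harder issue is whether time to the floor rises with impairment.

A mouse placed head-up must hold on, turn and climb down. Parkinsonian bradykinesia prolongs those steps. But a mouse can also reach the floor by sliding, descending without turning, or falling, all of which can be quicker than a competent descent. The rotarod deficit shows that BACHD mice have trouble staying on a rod, which does not establish that they move slowly. They are also typically heavier, and 80 cm gives poor grip or braking ample opportunity to show. Impairment could therefore shorten the time, though laboratories differ on whether such mice actually descend faster.

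Averaging the shortest four trials would aggravate this by retaining slides while discarding a slow, controlled descent. Adjusting for weight cannot repair it, because weight is entangled with genotype and does not reveal how a mouse got down. The resulting difference could be positive, zero or negative despite a real deficit. In the later trial, a drug that restored grip might lengthen descent and be scored as harmful.

Simply excluding failures would select the least affected animals, while assigning them a maximum time would make the seconds of slowing depend on an arbitrary penalty.

I would therefore not yet define the number as slowing. Video this cohort, classify every trial blind as a controlled turn and descent or a failure, and estimate the signed genotype difference using all controlled trials. Power the drug trial on seconds only if failures are rare and BACHD mice prove slower. Otherwise, use the proportion of controlled descents if it separates the genotypes, or the established rotarod deficit if it does not.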